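A photochemist would assume that a strong salt solution helps charged dye molecules stick together. But take a dye that needs to aggregate to make hydrogen, put it in molar ascorbate as an electron source, and it can dissolve and stop working. Ascorbate probably pushes out its partner ions. Notice the general point: what a bulk ingredient is for does not limit what it does.

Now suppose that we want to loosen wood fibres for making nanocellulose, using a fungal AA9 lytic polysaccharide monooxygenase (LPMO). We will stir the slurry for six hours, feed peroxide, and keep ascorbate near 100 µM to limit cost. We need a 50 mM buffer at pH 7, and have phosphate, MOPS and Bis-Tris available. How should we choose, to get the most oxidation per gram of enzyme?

Again we are adding a helper in enormous excess, and at that ratio even reluctant interactions happen often enough to matter. Our buffer matches the photochemist's ascorbate, and our enzyme matches the dye. Choose on price alone and we may get too little oxidation, then conclude that the process needs more enzyme.

The analogy cannot tell you which buffer to distrust. You have to know that phosphate slows copper reduction about tenfold in some LPMOs, and makes them die sooner during peroxide-driven turnover. Slower reduction lowers production only when re-reduction becomes the bottleneck, so a brisk start guarantees little.

Take MOPS as your reference, and test all three on the actual fibres at equal pH and temperature. Measure reduction by anaerobic stopped-flow fluorescence without fibres. Measure initial rate from early slurry samples. Then follow the full six hours, adding fresh enzyme to any sample that stalls with peroxide remaining, and choose the buffer that sustains the greatest total turnover.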